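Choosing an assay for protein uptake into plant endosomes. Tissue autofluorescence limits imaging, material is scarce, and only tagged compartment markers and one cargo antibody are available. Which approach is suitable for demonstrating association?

Use detergent-free immunoisolation of endosomes through the tagged markers, followed by an immunoblot for the cargo. It avoids autofluorescence, needs only your one cargo antibody plus one against the tag, and scales down well.

1. Gently homogenise 0.2 to 0.5 g of fresh tissue on ice in about 1 ml of 50 mM HEPES at pH 7.5, 250 mM sucrose, 50 mM potassium acetate, 1 mM EDTA and protease inhibitors. Avoid freezing, which ruptures compartments.

2. Clear at 1,000 g and then 10,000 g for 10 minutes each, checking once that most of the marker stays in the supernatant.

3. Add that supernatant directly to 20 to 25 µl of magnetic anti-tag beads for 30 to 60 minutes at 4 °C. Skipping ultracentrifugation saves material and avoids clumping.

4. Wash three or four times, and elute in 20 µl of SDS sample buffer.

5. Blot input, unbound and bound fractions for cargo and tag, cutting the membrane if their sizes allow it.

Run untagged tissue as the background control, and a line with an unrelated tagged compartment as the specificity control. VHA-a1 or SYP61 marks the TGN/early endosome, while ARA7 or ARA6 marks later endosomes. The tag must face the cytosol. Convincing evidence is cargo enrichment over both controls in three independent preparations, with loss of that signal after a 1% Triton wash showing that it depends on membranes.

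Association alone does not establish uptake, because newly made protein also passes through these compartments. For an applied protein, compare roughly 0, 15 and 60 minutes with a cold control. For an endogenous one, trigger uptake in the presence of cycloheximide. Protease protection, with and without detergent, can then show whether a soluble cargo is inside.

If the tags are inaccessible, use a small sucrose gradient, although co-migration is weaker evidence. Immunogold EM is better when tissue is extremely limited, provided the antibody works after fixation.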